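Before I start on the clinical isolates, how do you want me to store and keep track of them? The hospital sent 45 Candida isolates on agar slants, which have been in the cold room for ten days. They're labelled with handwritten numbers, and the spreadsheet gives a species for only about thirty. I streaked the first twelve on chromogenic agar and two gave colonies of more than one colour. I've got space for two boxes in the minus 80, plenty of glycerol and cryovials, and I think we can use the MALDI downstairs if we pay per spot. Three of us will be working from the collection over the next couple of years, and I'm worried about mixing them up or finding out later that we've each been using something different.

Freeze all 45 this week, before identifying them. Ten days in the cold is fine. Give each a permanent ID, photograph its original label, and freeze a sweep from the slant in YPD with 20% glycerol to preserve whatever arrived.

Then streak everything on chromogenic agar for 48 hours at 37 °C. Restreak a single colony of each type, giving components of mixtures separate IDs, such as C007a and C007b. Grow each overnight and freeze a master and a working vial with printed cryolabels. That makes roughly 140 vials including originals, which fits two 81-place boxes. Move the masters to another freezer if you can borrow space.

Pay for MALDI on every purified isolate, including the named ones, since colour alone is unreliable. Use ITS sequencing for any that fail. Work at containment level 2, and tell your safety officer if C. auris appears.

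Keep one shared sheet with ID, hospital number, reported and confirmed species, freezing date and box position, and put one person in charge of it and the masters. Ask the hospital for the missing details now, and keep the slants until the frozen stocks have regrown.

All three of you should scrape from the same working vials without thawing them, and discard plates after two weeks, because repeated passage can change drug susceptibility.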